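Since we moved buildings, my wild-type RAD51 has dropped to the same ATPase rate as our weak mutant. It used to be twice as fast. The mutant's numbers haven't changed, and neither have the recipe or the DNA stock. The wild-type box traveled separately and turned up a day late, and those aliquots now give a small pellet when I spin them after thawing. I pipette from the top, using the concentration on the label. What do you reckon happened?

Your wild type most likely warmed or thawed in transit, and some of it aggregated. That protein now ends up in the pellet, so the liquid you pipette holds less RAD51 than the label says. Losing about half would explain your rate, and the unchanged mutant argues that the assay itself is fine.

What remains to be seen is whether the soluble protein is still fully active, which you can settle in an afternoon.

1. Thaw an aliquot on ice, mix gently and save a little. Spin the rest cold at top speed in a microfuge for 10 minutes.
2. Measure the supernatant by the method used for the label, with the mutant as a control. If that was A280, check for scatter at 320 to 340 nm, since lingering aggregates inflate the reading.
3. Run equivalent amounts of the unspun sample, supernatant and resuspended pellet on a gel. This shows how much RAD51 has dropped out and whether any has degraded.
4. Repeat the ATPase assay with both proteins matched by their newly measured concentrations. Include any wild type that didn't travel in that box.

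If the twofold difference returns, you were simply adding too little. You can use the stock at its corrected concentration, but measure each aliquot, because tubes at the edge of the box may have warmed more than those in the middle.

If the rate per soluble protein is still low, the supernatant also contains inactive protein or small aggregates, and I'd make a fresh prep. Gel filtration might rescue some, but resuspending the pellet is unlikely to restore its activity. I'd want fresh wild type for a published comparison in either case.

Meanwhile, flag the wild-type results collected since the move, as they could make the mutant look normal, and check anything else that shared that box.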